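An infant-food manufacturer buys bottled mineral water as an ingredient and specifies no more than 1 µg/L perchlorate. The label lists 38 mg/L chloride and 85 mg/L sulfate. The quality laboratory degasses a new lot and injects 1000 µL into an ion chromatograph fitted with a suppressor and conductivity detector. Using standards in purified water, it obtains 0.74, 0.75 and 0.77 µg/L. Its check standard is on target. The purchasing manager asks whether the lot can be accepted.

**Question 1. Do these results establish that the lot meets the specification?**

They do not. The water's minerals produce a broad signal whose trailing edge deforms the small perchlorate peak. At this level and volume, expect a possible shortfall of a third to a half. Repeat injections reproduce that shortfall, and the mineral-free check standard never experiences it.

**Question 2. How should the laboratory find out what it is missing?**

It should spike a similar, perchlorate-free mineral water to 1 µg/L and inject 1000 µL. Dividing that area by the area of a 1 µg/L purified-water standard gives the recovery. A more concentrated spike or a smaller injection would give too reassuring an answer. Other laboratories have had varied outcomes, so this test is needed before assuming any loss.

**Question 3. Supposing recovery is 60%, what should the manager be told?**

The estimated concentration is the reading divided by recovery, or 0.75 / 0.60 = 1.25 µg/L. The lot probably fails and should be held until mass spectrometry or calibration in matching water confirms the value.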